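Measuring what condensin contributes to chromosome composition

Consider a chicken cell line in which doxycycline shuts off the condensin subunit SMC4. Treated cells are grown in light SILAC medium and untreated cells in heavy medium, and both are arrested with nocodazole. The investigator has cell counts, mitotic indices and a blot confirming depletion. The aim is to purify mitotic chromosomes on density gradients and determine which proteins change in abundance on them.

In this experiment, the samples should be combined only after purification. Chromosomes lacking condensin appear to be fragile, so if cells are mixed first, expect the mutant to be under-recovered by about half. Histone normalization alone may not repair this, possibly because contaminants do not follow chromosome yield and are inflated by the correction.

Harvest while about 80% of cells are still mitotic, growing extra mutant cells to cover losses. Isolate each population separately under identical conditions, and pool about three preparations per condition. Before adding SDS, measure DNA with PicoGreen within its linear range. Then **combine equal DNA masses**, taking volume m/c from each pool, where c is its concentration and m is a mass both can supply.

Confirm that all core histone ratios lie near one. Only then report log2(R_protein/R_H4), where R is light/heavy.

Small changes must recur in independent pools, since isolation errors are no longer shared. Fragility is an inference from one cell line, and only surviving chromosomes are measured, so verify important changes by imaging intact cells.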